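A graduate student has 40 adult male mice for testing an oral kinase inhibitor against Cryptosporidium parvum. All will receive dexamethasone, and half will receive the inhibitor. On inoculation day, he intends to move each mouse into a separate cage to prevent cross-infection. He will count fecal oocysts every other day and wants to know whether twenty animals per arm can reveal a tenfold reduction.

**1. Which choice most threatens his comparison?**

Separating the mice does. He should anticipate only about eleven or twelve shedders among twenty isolated controls, against eighteen or nineteen if they lived in fours. Isolation alone might lower counts as much as he hopes the inhibitor will, leaving little to measure.

**2. How can he get individual counts and valid replication?**

He should keep ten cages of four from one shipment and randomize five to each arm. Each marked mouse can provide pellets during ten minutes in a clean beaker. He should calculate log(mean + 1) for every mouse, including nonshedders, and compare cage means. For power, he should multiply the independent sample size by 1 + 3ρ, trying several within-cage correlations ρ and adding cages if necessary.

**3. What must he check for himself?**

He must confirm that controls shed as frequently and heavily as planned. The housing effect is unexplained and its magnitude is uncertain, so a pilot in the intended cages should supply his planning figures.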